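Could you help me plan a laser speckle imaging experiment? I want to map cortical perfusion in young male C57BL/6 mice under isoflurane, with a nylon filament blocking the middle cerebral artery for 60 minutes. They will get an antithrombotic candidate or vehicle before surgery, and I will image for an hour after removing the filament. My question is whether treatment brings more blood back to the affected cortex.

Your most important choice is the filament. With plain nylon, untreated cortex regains roughly 85% of its starting flow, so even a good drug may produce maps that look like the controls. A camera faces this limit just as a Doppler probe does.

Heat-blunt 6-0 nylon, dip it repeatedly in 1 mg/ml Chronolog collagen suspension, and air-dry it, aiming for a weight gain of about 5 µg. Controls will then recover to only about a third of baseline. Infarcts roughly double, so arrange extra postoperative care.

Choose a fixed region in the artery's territory and image its baseline. Verify by Doppler that occlusion takes flow below 20%, withdraw at 60 minutes, and compare that region between groups over the following hour.

Pretreatment with a cathepsin G inhibitor reduces this deficit, although other drugs may not. Lingering clots are its probable cause, but perfusion maps cannot separate them from injury and swelling. Use coated filaments in both groups, and examine the brains to see whether controls have thrombi and treatment reduces them.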